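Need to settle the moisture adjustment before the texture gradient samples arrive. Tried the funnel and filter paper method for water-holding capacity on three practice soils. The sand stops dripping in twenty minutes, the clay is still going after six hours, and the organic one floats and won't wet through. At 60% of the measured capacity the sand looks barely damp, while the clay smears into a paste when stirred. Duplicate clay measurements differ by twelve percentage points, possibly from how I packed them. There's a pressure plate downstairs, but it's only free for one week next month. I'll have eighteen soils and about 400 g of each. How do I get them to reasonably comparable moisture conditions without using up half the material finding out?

Book the pressure plate and bring every soil to the same matric potential. That makes water similarly available across textures, which 60% of funnel capacity doesn't, and costs about 30 g per soil.

- Sieve to 2 mm, keeping the stock field moist. Pack duplicate 15 g samples into rings about 1 cm deep, using a fixed mass and volume for each soil.
- Saturate from below for 24 hours before your week starts. Mist and knead organic soils first, then allow 48 hours under weighted mesh.
- Run all 36 rings at 33 kPa, borrowing a second plate if needed. Wait until outflow stops, usually two to five days, with clays slowest.
- Weigh, dry at 105 °C and reweigh. That water content is each soil's target.

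If your gradient is mostly sandy, use 10 kPa throughout, since 33 kPa leaves sands quite dry. Try your practice soils on the wetting and packing steps now.

To reach the targets, measure the stock's moisture on 5 g, spray on the difference and leave it sealed overnight. Fold clay gently, because stirring makes the paste. Preincubate for a week.

If the booking misses your samples, a suction plate with a 1 m hanging water column gives about 10 kPa. Failing that, pack to known bulk densities and use 50 to 60% water-filled pore space.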